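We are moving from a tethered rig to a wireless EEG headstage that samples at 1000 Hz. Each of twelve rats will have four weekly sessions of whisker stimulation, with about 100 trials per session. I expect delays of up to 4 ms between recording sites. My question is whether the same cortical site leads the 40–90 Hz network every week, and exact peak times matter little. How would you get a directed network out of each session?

The usual approach is to fit one General Linear Kalman Filter to all of a session's trials, and its flaw is that it fails to distinguish the driver from the next strongest site. This happens in whisker-evoked rat EEG at 1000–2000 Hz with the customary constants of 0.02, even when the model fits beautifully. Expect it with your wireless headstage too, where two nearly tied sites could swap places and mimic weekly reorganization.

Give every trial its own filter run, which does identify the driver and its targets at your rate. Stay at 1000 Hz and use four lags to cover 4 ms. Start both adaptation constants at 0.02. That value is borrowed from 2000 Hz, and lower rates can need larger ones for good timing. Convert each trial's coefficients to squared partial directed coherence, average within the session, and compare the sites' summed outflow at 40–90 Hz.

Separate fits respond more slowly, so check their peak latencies against the known whisker response. Since you mainly need the leader's identity, accept that cost and use separate fits for all four weeks.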